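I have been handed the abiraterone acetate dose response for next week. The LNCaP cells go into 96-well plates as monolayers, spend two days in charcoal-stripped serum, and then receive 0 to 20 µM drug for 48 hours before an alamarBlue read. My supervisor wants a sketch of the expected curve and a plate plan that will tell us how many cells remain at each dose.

Fluorescence is cell number multiplied by the dye each cell reduces, and abiraterone acetate appears to raise that second term. So my sketch should slope upward, most clearly at 10 and 20 µM, with cell number flat or slightly down. If I took brightness as a count, I would call an inhibitor a stimulant.

That means I need matched DNA wells at every dose as my real answer, plus ATP wells and a look at morphology. I'll include drug and dye without cells, though those wells cannot reveal a change that needs living cells. I'll run vehicle in both complete and stripped serum and compare against the stripped one, since deprivation itself lowers the readouts.

After checking linearity, starting from 3% reagent for two hours, I'll subtract blanks, scale to vehicle and calculate R = relative fluorescence / relative DNA. If R stays above one across independent runs, I'll report more reducing activity per unit DNA. The evidence for this effect comes from one laboratory, so my own pilot must supply its size.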